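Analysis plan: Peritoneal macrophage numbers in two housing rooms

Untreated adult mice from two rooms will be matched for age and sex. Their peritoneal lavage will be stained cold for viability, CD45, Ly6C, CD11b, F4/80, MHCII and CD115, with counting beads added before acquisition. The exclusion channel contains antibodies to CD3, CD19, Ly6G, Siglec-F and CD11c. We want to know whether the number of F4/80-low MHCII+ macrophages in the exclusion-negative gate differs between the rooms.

Macrophages will be identified by surface CD115 in the usual way. That rule overcounts them when the F4/80-low MHCII+ gate contains CD115+ CD11c+ cells, which are a mixture of macrophages and apparent conventional dendritic cells and need intracellular RELMα to separate them. Here, CD11c is in the exclusion channel, so those cells are removed before counting. The remaining CD115+ CD11c− cells depend on CCR2 for replenishment and count as macrophages whatever their RELMα status. No intracellular stain or correction is required.

1. We will process mice from both rooms in each session and keep all samples cold, so that loss of CD115 cannot mimic a room effect.
2. We will select live CD45+ singlets that are negative in the exclusion channel. A control containing everything except the CD11c antibody will help confirm that the boundary removes CD11c+ cells.
3. We will set aside F4/80-high macrophages and Ly6C+ MHCII− monocytes, then gate the F4/80-low MHCII+ cells.
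4. We will set the CD115 threshold with a fluorescence-minus-one control and count every positive cell in this gate as a macrophage.
5. We will report the CD115− remainder separately, because it may reflect CD115 loss or contaminating cells.
6. We will calculate cells per lavage as macrophage events divided by bead events, multiplied by beads added, and divided by the fraction of the lavage stained.
7. We will compare log counts between rooms with a model that includes sex and session and accounts for shared cages. The result will be a ratio of geometric means with its 95% confidence interval.

The outcome will be labeled CD11c− F4/80-low MHCII+ macrophages, since that is the population this gate defines. The analyst will fix all gates before learning which room each sample came from.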